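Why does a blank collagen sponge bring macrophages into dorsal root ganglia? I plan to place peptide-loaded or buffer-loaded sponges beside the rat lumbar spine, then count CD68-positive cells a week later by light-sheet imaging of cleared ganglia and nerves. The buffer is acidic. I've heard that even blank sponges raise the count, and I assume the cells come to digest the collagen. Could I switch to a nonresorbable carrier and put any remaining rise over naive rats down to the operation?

The effect is real. A week after implantation beside the rat spine, buffer-soaked collagen leaves more macrophages in nearby ganglia and spinal nerves than the operation does alone.

The reason is less secure than you assume. Recruitment to clear collagen or repair tissue is a reasonable hypothesis, but your acidic buffer could also be drawing the cells in. What you can rely on is that sponge and buffer together cause the excess. A new carrier would still hold that buffer and might provoke a response of its own, so switching would not let you assign the remaining rise to surgery.

Here is how to find the operation's share.

1. Allocate rats to surgery with nothing implanted, carrier with buffer, or carrier with peptide. Make the exposure identical. Naive rats provide a baseline, but having had neither operation nor implant, they cannot separate the two.
2. Start with about five rats in each of the first two groups, and collect ganglia and nerves on day 7.
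3. Code the samples and count CD68-positive cells per tissue area in evenly spaced sections of both tissues. If you use optical sections, check that the antibody penetrates evenly.
4. Compare buffer implants with surgery alone. A clear excess belongs to carrier plus buffer. Otherwise, report that none was detected at day 7 with that number of rats.
5. Compare peptide implants with buffer implants to see what the peptide adds.

Don't substitute an injury stain for step 4. ATF-3 climbs about equally at 24 hours with or without the collagen sponge, even though macrophage numbers later differ. Nor should you read extra cells as damage, since counts do not reveal what the cells are doing.

For your study, keep whichever carrier delivers the peptide best, and add the rats that get surgery alone.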